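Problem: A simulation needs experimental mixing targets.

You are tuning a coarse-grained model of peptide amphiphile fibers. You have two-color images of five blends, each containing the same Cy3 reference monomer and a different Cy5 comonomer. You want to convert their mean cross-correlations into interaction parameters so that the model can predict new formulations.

Fitting those means directly could build dye effects into every prediction. Even 5 mol% labeling distant from the β-sheet segment can give different correlation means and distributions depending on which monomer holds which dye.

Remake and image each blend with the opposite labeling. Reject the image targets if their order changes or they move about as much as blends differ. Averaging may leave bias behind. Test the model against the qualitative order from unlabeled blends, where nonadditive circular dichroism and converging hydrogen/deuterium exchange of the two monomers together indicate mixing.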